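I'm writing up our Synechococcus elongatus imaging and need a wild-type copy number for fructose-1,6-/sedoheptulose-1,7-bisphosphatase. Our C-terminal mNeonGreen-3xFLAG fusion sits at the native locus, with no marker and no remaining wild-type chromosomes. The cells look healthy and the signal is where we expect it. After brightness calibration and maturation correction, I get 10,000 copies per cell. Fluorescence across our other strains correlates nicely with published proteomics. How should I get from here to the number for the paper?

Your best present estimate is about 20,000 copies per wild-type cell. Expect that tag to cost roughly half of the protein in S. elongatus, even with a clean edit in a carbon fixation gene. Your calibration counts what remains, and your correlation would look equally good if every fusion were halved.

Use wild-type copies = tagged copies/r, where r is the fraction of normal abundance retained. With r ≈ 0.5, that is 10,000/0.5. Give both numbers and call the factor provisional. It has not been established across the proteome, so your enzyme could be unaffected or more strongly reduced.

For publication, I would measure r directly. Raise about four replicates each of the fusion and wild type under identical conditions, then compare their shared native peptides by whole-cell mass spectrometry. Scale to the overall proteome, as an interacting protein may have fallen too. Substitute that ratio for 0.5.

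Also blot for cleaved mNeonGreen, which would make 10,000 too high, and check your final value against an absolute count from comparable untagged cells.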